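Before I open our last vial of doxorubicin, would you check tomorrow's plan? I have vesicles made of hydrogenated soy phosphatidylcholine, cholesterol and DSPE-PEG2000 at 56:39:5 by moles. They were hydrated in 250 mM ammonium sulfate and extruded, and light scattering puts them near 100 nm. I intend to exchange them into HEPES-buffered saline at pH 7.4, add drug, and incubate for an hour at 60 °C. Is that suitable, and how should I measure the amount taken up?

Uptake in this kind of experiment arises when uncharged doxorubicin crosses the membrane, gains a proton in the acidic interior, and is retained with sulfate. The membrane must admit drug while preserving the gradient.

Heating can upset that balance in Span 60/cholesterol/Solutol niosomes. On limited evidence, those lose their gradient when hot and do better at room temperature, where pH 9 Tris gives about twice the entrapment of PBS, some of it independent of the gradient. Your vesicles, however, are made of hydrogenated soy phosphatidylcholine. This rigid phospholipid membrane admits drug slowly when cool and holds its gradient well enough during heated loading. Go ahead at 60 °C and pH 7.4.

1. Remove external ammonium sulfate on a desalting column equilibrated with your HEPES-buffered saline, shortly before loading.
2. Determine the lipid concentration after the column, since the exchange dilutes the sample.
3. Dissolve the doxorubicin and add about 1 mg for every 10 mg of total lipid. Begin with a small portion to conserve your supply.
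4. Hold the mixture at 60 °C for the planned hour, shielded from light, and then let it cool.
5. Set aside an unseparated sample. Pass a measured volume through a fresh size-exclusion column and collect the whole liposome fraction. Small PEG-coated liposomes are difficult to pellet completely.
6. Dissolve both samples in acidified isopropanol and measure absorbance near 482 nm against standards prepared the same way.
7. Calculate percent entrapment as 100 × drug in the liposome fraction/drug applied to the column, allowing for all volumes and dilutions.

Run free drug through the column separately to confirm that it stays out of the liposome fraction. This formulation usually takes up around 90% or more. If your small portion does so, load the remainder, remove any free drug, and refrigerate the product in the dark.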